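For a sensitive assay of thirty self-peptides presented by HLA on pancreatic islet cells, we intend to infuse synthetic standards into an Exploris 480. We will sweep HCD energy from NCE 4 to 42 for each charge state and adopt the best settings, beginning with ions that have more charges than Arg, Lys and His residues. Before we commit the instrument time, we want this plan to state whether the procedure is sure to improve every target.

The usual approach is to leave every precursor at NCE 30, which often sacrifices signal. Ions with more charges than basic residues have lower optima as a group, sometimes in the mid-teens, so even a search starting at 20 can miss their best setting.

Individual tuning does improve detection in targeted LC-MS, but it will not improve every target. On infusion, we expect a clear gain for roughly three quarters of the ions with excess charge and about a third of the rest. The residue count therefore sets our order of work, and measurement sets the energy.

We will cover charges 1+ to 4+ in NCE steps of 2, with five randomly ordered scans per step. The optimum will maximize the mean intensity of the fifth-ranked fragment among those three residues or longer. We will claim a clear gain only where this signal is at least 1.5 times that at 30 and a one-sided Welch's test gives p below 0.05. We will sweep all thirty peptides and run each precursor at its measured optimum.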